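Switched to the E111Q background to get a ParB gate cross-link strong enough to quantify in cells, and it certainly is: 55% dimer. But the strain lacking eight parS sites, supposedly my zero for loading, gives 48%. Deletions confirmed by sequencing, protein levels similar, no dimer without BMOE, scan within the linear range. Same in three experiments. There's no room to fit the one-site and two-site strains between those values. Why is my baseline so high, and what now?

The baseline is most likely high because of E111Q itself. ParB closes slowly without parS, and CTP hydrolysis normally lets it reopen. With hydrolysis blocked, closed clamps accumulate even off DNA, and BMOE captures them whether or not they are loaded. More replicates won't make that seven-point window useful, and E78Q has the same problem.

Restoring hydrolysis is unlikely to rescue the cross-link either. In B. subtilis cells, the T22C gate dimer is then barely detectable even with every parS site present, probably because much of the chromosome-bound ParB has already reopened its gate. You need to measure DNA association directly.

1. Switch to ChIP-qPCR with hydrolysis-competent ParB, since E111Q also alters occupancy and spreading. Use anti-ParB serum if you can, as tags can reduce enrichment.
2. Measure percent input at the retained sites, a few kilobases either side and near the terminus, with the deletion strain as your baseline. Use at least three independent cultures, and compare the full-site and deletion strains before the one-site and two-site strains.
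3. To compare totals, integrate ChIP-seq signal over each whole enriched region, ideally with a spike-in. Check it by imaging the fraction of fluorescent ParB in foci.

If you also want to study gate conformation, use a HaloTag fusion and in-gel fluorescence, starting with 0.5 mM BMOE for 15 minutes on ice. Include E111Q combined with a CTP-binding mutation such as R80A in B. subtilis numbering. If the dimer collapses, the background is nucleotide-dependent closure. If it persists, suspect cross-linking of open dimers or reaction after lysis, and quench with excess thiol before lysing or move the cysteine.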